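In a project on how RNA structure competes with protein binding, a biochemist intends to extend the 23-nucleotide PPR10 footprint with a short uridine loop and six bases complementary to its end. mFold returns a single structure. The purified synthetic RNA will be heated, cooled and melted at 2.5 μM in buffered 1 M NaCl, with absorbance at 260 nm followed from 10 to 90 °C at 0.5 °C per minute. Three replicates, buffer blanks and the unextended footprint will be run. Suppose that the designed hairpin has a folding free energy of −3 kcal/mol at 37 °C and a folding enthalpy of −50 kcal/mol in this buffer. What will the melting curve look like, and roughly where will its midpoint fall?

I'll begin with the two-state calculation. A free energy of −3 kcal/mol and an enthalpy of −50 kcal/mol at 310 K give a folding entropy of −47/310, or about −0.152 kcal/mol/K. The midpoint of a unimolecular fold is the enthalpy divided by the entropy, which gives 330 K, or about 57 °C. The same enthalpy implies that going from 10% to 90% unfolded takes roughly 19 degrees, leaving room for both baselines.

I wonder whether two strands could pair instead, since any hairpin can form a dimer with two stems around an internal loop, and 1 M salt encourages that. To compete at 2.5 μM, the dimer would need to be roughly 8 kcal/mol more stable than two hairpins. Replacing two hairpin loops with a uridine internal loop, while paying to join the strands, should gain only roughly 4 to 5 kcal/mol. I therefore expect at most a small dimer population at the cold end. An unchanged midpoint at tenfold higher concentration would confirm that the transition is unimolecular.

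I also wonder whether the unpaired remainder of the footprint could obscure the signal. Only twelve of thirty-odd nucleotides are in the stem, and the rest will add absorbance and some gradual unstacking. That reduces the fractional change and tilts the baselines, but six base pairs should remain readily measurable at a total absorbance of roughly 0.7 in a 1 cm cell. The unextended footprint will show this background.

So I expect a single, broad, reversible sigmoidal rise in absorbance, roughly 5 to 10% in size, with its midpoint near 57 °C and most of the change between about 48 and 67 °C. The hairpin will be about 99% folded at 37 °C, and the unextended footprint should show mainly a gentle drift. A two-state fit with sloping baselines should approximately recover the stated energies.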